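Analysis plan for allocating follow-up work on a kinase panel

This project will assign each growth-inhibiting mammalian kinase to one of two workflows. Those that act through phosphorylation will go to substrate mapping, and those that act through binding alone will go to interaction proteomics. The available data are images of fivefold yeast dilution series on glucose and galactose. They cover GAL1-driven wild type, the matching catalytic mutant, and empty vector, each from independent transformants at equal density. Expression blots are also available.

Assignment will begin with the glucose images, because promoter leak can supply enough of a potent kinase to restrict growth. Reproducible inhibition of wild type alone, relative to vector, will send a kinase to substrate mapping, provided its mutant is expressed. Failure of both constructs on galactose will not override this, since an overexpressed mutant may retain enough activity to prevent growth. Galactose will decide only where both grow normally on glucose. Pairs separated by neither plate will be retested at adjusted expression, as equal inhibition alone cannot justify assignment to interaction proteomics.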